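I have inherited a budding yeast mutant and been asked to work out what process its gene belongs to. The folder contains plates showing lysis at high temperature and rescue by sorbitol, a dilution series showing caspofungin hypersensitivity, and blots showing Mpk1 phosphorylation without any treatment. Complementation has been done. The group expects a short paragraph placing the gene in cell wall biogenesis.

What do these observations actually tell me? They show that the wall is under strain, and strain depends on the load as well as the material. If glycerol cannot leave, turgor rises and the cell compensates by building up its wall. Such a cell would need sorbitol in the heat and would suffer when caspofungin stopped the building. I could end up calling a fortified wall weak, and complementation would never expose the error.

I need to examine the wall itself. I will wash log-phase mutant and wild-type cells, adjust them to roughly 0.7 A600 in water, and record A600(t)/A600(0) in 150 µg/ml Zymolyase 20T. Water is an osmotic shock, so each strain also gets a control without enzyme.

I also need intracellular glycerol from unstressed cells, normalized to density, with fps1Δ as my positive control. I am looking for a severalfold excess.

The causal test matters most. I will knock out GPD1 and GPD2 together, since a single knockout could mislead me, and see whether lysis, drug sensitivity and Mpk1 activation recede. Homozygous diploids should give clearer lysis and fewer suppressors.

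I will write "wall defect" for rapid digestion with ordinary glycerol and no suppression, and "glycerol homeostasis" for the reverse. Digestion alone will not do, because real wall mutants can remodel and resist the enzyme.

Should glycerol prove responsible, I must separate making too much from releasing too little. At a semi-permissive temperature, probably near 34.5°C, an overproducer should worsen fps1Δ growth, while a mutation that disables Fps1 should not. I would confirm by following labeled glycerol efflux after hypo-osmotic shock, allowing for reduced loading. Multicopy FPS1 suppression and tolerance of 5–10 mM arsenite would support low channel activity, which protein abundance cannot report.

I do not know how common this alternative is, and turgor would remain an inference. Today's paragraph will say "constitutive wall stress, cause unresolved."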